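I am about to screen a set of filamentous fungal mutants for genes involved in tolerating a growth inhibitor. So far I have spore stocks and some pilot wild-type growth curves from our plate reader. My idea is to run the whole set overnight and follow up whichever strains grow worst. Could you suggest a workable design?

Put every mutant on agar as well as in the reader, and discard nothing until you have both answers. A strain can give an ordinary liquid curve yet spread poorly on solid medium containing the same inhibitor. Following up only the reader's hits would lose it for good.

Begin by titrating wild type in each format, and carry forward one intermediate dose, one harsh dose and an untreated control. Use a single carbon source, matched inocula and three independent repeats, always including wild type.

On agar, measure colony radius for several days, waiting out any initial stall. Work out what fraction of its untreated extension rate each mutant retains once growing, then divide by the fraction wild type retains. A result under one signals extra sensitivity.

Give germination, lag and final liquid inhibition their own columns, because a combined score can obscure a single defect. Pursue anything repeatedly worse than the wild-type range, and verify it by restoring the gene.

Support for this precaution comes from very few mutants, so check how well the formats agree for your fungus and compound.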